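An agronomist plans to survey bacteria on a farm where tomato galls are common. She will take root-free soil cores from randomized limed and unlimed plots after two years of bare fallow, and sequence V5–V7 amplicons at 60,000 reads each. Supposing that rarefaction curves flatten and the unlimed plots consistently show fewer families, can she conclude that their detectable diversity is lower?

Counts of taxa depend on how many reads actually come from the target group. Where a related background dominates the DNA, it can absorb the sequencing effort and make a rich community look poor. Inside galls, plant organelles can supply over 90% of reads. Because laboratories' results vary, anyone sampling such tissue should check a pilot, and add host-matched C3-spacer blockers if necessary.

That problem depends on an extract made mostly of plant DNA. These cores are bulk soil without roots, in which microbial DNA is plentiful and plant DNA minor, and ordinary 16S methods serve well.

She needs no blockers. After the customary removal of stray organelle reads, which also confirms their small share, she can compare plots at equal depth and conclude that the unlimed soil has fewer detectable families.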